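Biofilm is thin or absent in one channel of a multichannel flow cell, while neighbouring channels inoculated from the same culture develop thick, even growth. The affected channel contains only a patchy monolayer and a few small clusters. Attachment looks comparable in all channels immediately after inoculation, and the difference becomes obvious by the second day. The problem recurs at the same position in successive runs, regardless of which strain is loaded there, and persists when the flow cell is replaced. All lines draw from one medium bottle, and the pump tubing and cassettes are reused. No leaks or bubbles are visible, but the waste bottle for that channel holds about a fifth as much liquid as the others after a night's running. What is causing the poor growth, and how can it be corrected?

That channel is being starved by low flow, most likely because its reused pump tubing is worn or its cassette is faulty. The waste volume shows that it receives about a fifth as much medium as its neighbours, so cells attach normally but then run short of nutrients and oxygen. Recurrence with different strains and a new flow cell places the fault in that line or pump position.

The causes to consider, likeliest first, are these:

- The pump tubing has become permanently flattened, or has a different bore from the rest. Replace it on all channels with a matched set so they wear evenly.
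- The cassette is worn, badly seated or wrongly tensioned. Reseat it and tighten just beyond the point where flow becomes steady, or replace it if the latch or pressure surface is damaged.
- The line is partly blocked by a kink, deposits or old biofilm, often at a connector or bubble trap. Replace the affected part, and check that the intake isn't pressed against the bottle wall.

To locate the fault, run the uninoculated system and disconnect the line just after the pump. Collect for 30 minutes into a weighed tube and compare it with a good line, taking 1 g as 1 ml. Normal output means the restriction is downstream, so reconnect the parts one at a time until flow falls. If output is still low, fit new pump tubing, then swap the cassette with a neighbour's and see whether the fault follows it. If it stays at that position with a clear intake, have the pump head inspected and use a spare position or a syringe pump meanwhile.

Before inoculating again, confirm that all channels deliver within about 10% of one another, and compare waste volumes daily. Release the cassettes between runs to preserve the tubing. Exclude that channel's earlier results, since any strain loaded there will have looked like a poor biofilm former.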